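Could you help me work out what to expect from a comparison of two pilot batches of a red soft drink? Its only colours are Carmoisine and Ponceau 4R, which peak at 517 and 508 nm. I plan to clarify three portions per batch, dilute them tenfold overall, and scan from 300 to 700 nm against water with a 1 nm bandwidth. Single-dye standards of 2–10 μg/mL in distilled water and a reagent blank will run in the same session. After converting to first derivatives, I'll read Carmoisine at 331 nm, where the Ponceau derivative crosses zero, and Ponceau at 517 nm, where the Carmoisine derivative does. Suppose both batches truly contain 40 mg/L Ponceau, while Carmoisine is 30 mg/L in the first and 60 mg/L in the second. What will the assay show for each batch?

After tenfold dilution, both batches contain 4 μg/mL Ponceau, with Carmoisine at 3 and 6 μg/mL. All are within the standards' range, and total peak absorbance should be roughly 0.25–0.4 in a 1 cm cell, where the spectra add linearly.

The main question is whether bands only 9 nm apart can be separated well enough that doubling Carmoisine leaves the Ponceau reading unchanged. The derivative of a mixture is the sum of the individual derivatives. At 517 nm, Carmoisine is at its maximum and has zero slope whatever its concentration, while Ponceau is already descending. At 331 nm, Ponceau likewise contributes zero slope. Overlap therefore reduces the available signal without inherently causing cross-talk.

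Leakage would arise if the reading missed the true crossing. For bands roughly 80 nm wide, Ponceau's slope at 517 nm is about 0.001 absorbance per nm, and a full 1 nm error could bias it by roughly 10% in the first batch and 20% in the second. However, standards scanned in the same session share the instrument's wavelength scale, and typical repeatability of about 0.1 nm limits this to around 1–2%. The diluted drink's mild acidity should barely shift either dye, since their phenolic groups remain protonated, as in distilled water. Applying identical smoothing throughout and confirming that the Carmoisine standards read zero at the Ponceau wavelength is sufficient.

The assay should show about 30 mg/L Carmoisine and 40 mg/L Ponceau in the first batch, and about 60 mg/L Carmoisine and 40 mg/L Ponceau in the second, within a few percent. The derivative amplitude at 331 nm will double, while that at 517 nm will remain essentially unchanged, even though the second batch's ordinary absorbance peak is clearly higher.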